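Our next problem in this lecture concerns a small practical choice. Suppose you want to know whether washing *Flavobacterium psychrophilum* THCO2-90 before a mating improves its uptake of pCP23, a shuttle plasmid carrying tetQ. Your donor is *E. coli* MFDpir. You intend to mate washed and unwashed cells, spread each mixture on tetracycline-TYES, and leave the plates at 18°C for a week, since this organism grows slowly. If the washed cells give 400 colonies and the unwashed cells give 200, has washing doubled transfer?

You cannot tell from those numbers. With this donor and recipient, tetracycline-TYES plates can carry hundreds of recipient colonies by day six or seven even when the donor contains no plasmid at all. Both of your counts are in that range. Some of the colonies may be transconjugants, but counting will not tell you which or how many. And because you expect a slow organism to take a week, nothing about the wait will alert you.

The change that matters most is the antibiotic. Gentamicin largely prevents this background, and real transconjugants come up in about three to four days. Why the cells grow on tetracycline is unsettled, but you do not need that answer to fix the experiment. The price is one cloning step.

First, use Gibson assembly to put the gentamicin marker from pZXL5 in place of the tetQ coding sequence of pCP23. Leave the expression signals where they are, and sequence the product.

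Second, transform it into MFDpir. Select with 100 µg/mL ampicillin, and supply 0.3 mM diaminopimelic acid, which this donor needs to grow.

Third, set up your washed and unwashed matings. Forty-eight hours on TYES agar at 20°C is a workable starting point. Beside each one, mate the same recipient preparation with MFDpir lacking the plasmid. That shows you what grows when there is nothing to transfer.

Fourth, scrape each mating into 1 mL of TYES and spread them all at the same density on TYES with 10 µg/mL gentamicin. Leave out the diaminopimelic acid so that the donor drops out.

Fifth, incubate at 18°C for three to five days. Expect the plasmid-free plates to be blank, and extract plasmid from clones on the other plates before you call them transconjugants.

So build the gentamicin vector first, and decide whether to wash your cells by comparing transconjugants per recipient on those plates.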